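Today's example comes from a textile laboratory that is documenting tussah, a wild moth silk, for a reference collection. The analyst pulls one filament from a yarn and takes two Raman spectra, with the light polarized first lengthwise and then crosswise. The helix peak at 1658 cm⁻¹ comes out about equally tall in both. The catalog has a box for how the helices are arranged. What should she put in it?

Many of you will say "random." But picture an α-helix lying along that filament. Its amide I signal is strongest lengthwise. Now lay a 3₁-helix beside it, equally straight. Its signal falls at almost the same frequency and is strongest crosswise. Add comparable contributions, and you get equal heights from a well-ordered fiber.

So she needs more witnesses, and they are the helical bands at 1266, 1241 and 1416 cm⁻¹. She fits the two spectra simultaneously, keeps their relative scale, and lets only the peak heights differ. For each band, she divides parallel minus perpendicular by parallel plus perpendicular.

If 1266 and 1416 stand clearly away from zero, she writes "oriented, probably both helix types." Be careful with 1241, because aligned β-sheets can make it positive by themselves. Only when all these bands join amide I at zero, with small error bars, may she write "consistent with random."

We have little evidence on how common this cancellation is. For a second opinion on orientation, she can use polarized infrared near 1265 cm⁻¹.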